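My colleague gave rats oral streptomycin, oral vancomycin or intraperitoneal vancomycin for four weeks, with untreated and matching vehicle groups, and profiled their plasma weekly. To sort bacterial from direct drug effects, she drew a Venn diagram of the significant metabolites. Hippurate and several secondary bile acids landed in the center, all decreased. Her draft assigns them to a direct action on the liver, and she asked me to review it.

The overlap does not establish a liver effect. That reading requires the injected rats to have undisturbed gut bacteria, yet loss of these metabolites is what bacterial suppression would produce. Although vancomycin leaves mostly through the kidneys, repeated injections may deliver enough to the bowel to matter.

I recommended replacing the diagram. She should divide values by the concurrent untreated median, take log10, and fit treatment and day with a random animal term. She should then run Ward clustering on the drug-versus-vehicle t-values of responsive metabolites. If the injected profile sits among the oral ones, with secondary bile acids down week after week, it cannot serve as her host-only reference.

Raised taurine-conjugated primary bile acids would point more specifically to intestinal exposure, although their absence would not rescue the draft. Hippurate discriminates poorly, since it declines across routes and needs host conjugation. Both drugs can also harm kidneys, so she needs injury markers.

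Passage through bile remains conjecture. Fecal drug levels and bacterial profiles, including those of the injected rats, would test whether the gut was affected.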